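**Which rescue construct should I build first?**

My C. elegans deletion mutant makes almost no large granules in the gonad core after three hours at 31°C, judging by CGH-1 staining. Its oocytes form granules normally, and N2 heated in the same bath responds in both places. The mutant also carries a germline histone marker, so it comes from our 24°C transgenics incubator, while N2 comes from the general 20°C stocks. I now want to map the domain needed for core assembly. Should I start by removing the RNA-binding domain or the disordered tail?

**Accepted answer**

Hold off on cloning, because you may have no defect to rescue. Wild-type worms grown at 24°C look just like your mutant: the oocytes respond, but large core granules are mostly gone. Sharing a bath does not control for that, and neither would an hsp-16.2 reporter, which remains inducible.

Repeat with both strains hatched and fed in the same verified 20°C incubator. Simply moving the adults over may not work. Silencing of the histone marker won't affect your antibody readout.

Select mid-L4s, leave them 18–20 hours at 20°C, then immerse sealed, seeded plates at 31°C for three hours. Fix immediately, along with unheated siblings. Sort cores into large, small or none using size limits from heated and unheated 20°C pilots. Ignore perinuclear P granules and record oocytes independently. Add N2 grown at 24°C too, since this effect has not been widely replicated.

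If the mutant now matches N2, rearing explains your result. If it stays negative while most 20°C N2 respond, confirm that tiar-1 is intact, as its loss looks the same. Then try full-length rescue before either truncation.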